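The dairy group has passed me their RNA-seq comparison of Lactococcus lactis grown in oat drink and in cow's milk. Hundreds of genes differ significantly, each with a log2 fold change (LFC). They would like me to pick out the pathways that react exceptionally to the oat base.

I should regress out each gene's general variability before ranking, because habitually variable pathways will otherwise overshadow constrained ones. From hundreds of diverse L. lactis samples, I'll calculate transcriptional plasticity (TP), the standard deviation of log expression corrected for mean expression. Provided significant genes' |LFC| rises with TP, I'll fit log10|LFC| against log10(TP) by LOESS for each direction. Enrichment then uses sign(LFC) × (10^e + 10^m), with e the residual and m that direction's mean fit. Validation is limited, so I'll show conventional rankings alongside and confirm newcomers independently.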